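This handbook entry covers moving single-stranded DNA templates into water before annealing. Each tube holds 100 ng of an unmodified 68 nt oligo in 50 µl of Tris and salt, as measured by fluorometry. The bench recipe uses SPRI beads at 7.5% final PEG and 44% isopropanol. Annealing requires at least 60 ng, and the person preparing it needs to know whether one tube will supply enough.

1. Check the length of the strand you want. At this isopropanol concentration, most DNA below about 40 nt stays in the supernatant. These templates are 68 nt and should bind almost completely, so use the bench recipe unchanged and start with one tube.

2. Add 101 µl of bead suspension (20% PEG, 2.5 M NaCl) and 119 µl of pure isopropanol. These volumes give the stated concentrations in a total of 270 µl.

3. Mix thoroughly and allow the usual binding time, so that the DNA can collect on the beads.

4. Place the tube on the magnet and wait for the liquid to clear before removing it, because any beads you aspirate carry template with them.

5. Give the pellet the usual ethanol washes to remove salt, then let it dry briefly so that ethanol does not enter the annealing reaction.

6. Elute in water and take the routine fluorometer reading to set the annealing volume. Ordinary handling losses should leave you comfortably above 60 ng.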